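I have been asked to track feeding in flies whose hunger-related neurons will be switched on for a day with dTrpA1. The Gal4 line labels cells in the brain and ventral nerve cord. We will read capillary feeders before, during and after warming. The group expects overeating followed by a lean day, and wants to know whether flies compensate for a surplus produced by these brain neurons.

A lean day would look like compensation, but I would be assuming that both phases trace back to the same cells. In fly sleep, that assumption fails for at least one driver. Males in constant darkness sleep more during activation and less afterward, yet suppressing cord expression with tsh-Gal80 removes the later drop and leaves marked sleep induction. I don't know whether feeding behaves this way, so I should test it. My parental controls can't do that, since neither activates any part of the pattern.

I need the activation genotype with and without tsh-Gal80, run together, each with parental controls. I'll image GFP in brain and cord at matched settings to verify suppression. Then I'll subtract baseline intake and compare the genotypes directly, once for the warm day and once for recovery.

The recovery comparison is interpretable only if overeating stays similar. If undereating then weakens, Gal80-sensitive cells contribute. If it is unchanged, cord expression is dispensable and compensation remains a candidate. I'll order the Gal80 stock before booking the feeders.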